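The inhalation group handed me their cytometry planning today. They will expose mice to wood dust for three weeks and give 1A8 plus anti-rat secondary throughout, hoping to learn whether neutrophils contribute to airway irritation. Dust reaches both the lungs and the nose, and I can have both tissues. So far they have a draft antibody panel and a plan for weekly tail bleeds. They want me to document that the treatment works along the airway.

Above all, I must count Siglec-F+ and Siglec-F− neutrophils separately in each tissue at every harvest. In the nose, extended treatment can hold the former down while reducing the latter erratically. A combined number would conceal which population the experiment had tested. Support for this is slim and inconsistent, and I can't assume it extends to dust or lung, so our own counts must decide.

I'll need treated mice and equally exposed isotype controls on days 7, 14 and 21, plus naive animals for a baseline. Lungs and noses get processed separately. Tail bleeds won't do, because the Siglec-F+ cells sit almost wholly outside vessels.

Shortly before euthanasia, I'll inject fluorescent anti-CD45 intravenously. This is especially important for lung, where roughly half the Siglec-F− neutrophils may be intravascular.

Surface staining comes next, with Siglec-F and CD11c kept out of the dump channel so I don't discard my own targets. Then I'll fix, permeabilise and stain Ly6G inside the cells, since 1A8 will be covering it outside.

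My gate will be live, single, intravenous-label-negative leukocytes positive for CD11b and intracellular Ly6G. A fluorescence-minus-one tube will set the Siglec-F boundary. Siglec-F+ cells lacking Ly6G are eosinophils. In controls, I'll check that Siglec-F+ neutrophils carry more CXCR2, CD11c and CD49d, and less CD62L, than their negative counterparts.

The report will list percentages and absolute numbers by subset, tissue and day, alongside totals. Depletion is 100 × (1 − mean treated count / mean control count that day), with a confidence interval, and each subset faces any pass mark individually. Where controls have hardly any Siglec-F+ neutrophils, the total will serve.

Finally, I'll tell the group that unaltered irritation cannot clear a subset that survived. Reduced irritation would point towards the one that fell, without proving it solely responsible, because 1A8 binds both.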